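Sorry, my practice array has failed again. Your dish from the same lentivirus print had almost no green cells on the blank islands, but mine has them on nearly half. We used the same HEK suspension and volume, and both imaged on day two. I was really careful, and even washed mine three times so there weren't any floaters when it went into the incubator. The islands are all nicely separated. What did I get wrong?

My best bet is the washing, though it was a sensible thing to try. Dried virus stays largely where it's printed if undisturbed, but rinsing probably sweeps virus, or weakly attached HEK cells carrying it, onto blank islands. The islands still look tidy because cells can't stick between them. Our shared print and suspension make those unlikely culprits.

I'd consider these causes, in order:

1. The washes moved cells or virus. Skip them entirely, since even one can add contamination. Seed at about 40% confluence, leave the dish still for 30 minutes at room temperature, then move it smoothly to the incubator in the same medium. Floaters are fine, as the repellent surface confines growth to the islands.
2. Cells moved before attaching. Swirling or carrying the dish can roll them across virus spots, so add the suspension once and let it settle undisturbed.
3. Loose virus spread during seeding. Avoid pipetting onto the print, and don't rinse it beforehand, which can also spread virus.

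Look at where your green blanks are, since a streak leading away from where you pipetted suggests washing, while halos around virus spots suggest local spread.

How much washing adds is uncertain, so next time seed two dishes from one print together, leaving one unwashed and washing the other three times. Photograph the same islands before and after washing, then compare the fraction of green cells on the blanks on day two. If both are bad, let's seed side by side and watch for what differs.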